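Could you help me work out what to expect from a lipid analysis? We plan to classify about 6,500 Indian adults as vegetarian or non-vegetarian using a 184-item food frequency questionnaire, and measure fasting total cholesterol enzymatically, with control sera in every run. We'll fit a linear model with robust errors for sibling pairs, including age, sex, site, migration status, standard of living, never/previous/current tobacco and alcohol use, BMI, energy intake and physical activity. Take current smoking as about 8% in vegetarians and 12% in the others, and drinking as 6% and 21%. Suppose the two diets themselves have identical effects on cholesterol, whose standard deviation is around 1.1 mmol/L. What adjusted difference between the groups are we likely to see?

Let's follow a cholesterol molecule into the tube. It usually rides in an LDL particle that circulates for days, so an overnight fast barely disturbs it. It stays intact through clotting, spinning and cold storage, until the assay enzymes release and oxidise it. We therefore measure its owner's usual level, in the same way for either diet.

Before collection, though, our molecule's traffic through the liver was influenced by alcohol and tobacco. Our categories lump light and heavy users together, so could leftover confounding mimic a diet effect? Let's allow each habit, roughly, a 0.2 mmol/L effect on total cholesterol. The four-point smoking gap then contributes 0.008 mmol/L, and the fifteen-point drinking gap contributes 0.03. That is before adjustment, which should remove most of both. To produce even 0.1 mmol/L, drinking would need an uncorrected effect of nearly 0.7 mmol/L, which is implausible.

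If about a third of our participants are vegetarian, the standard error is 1.1 × √(1/2,200 + 1/4,300), or about 0.03 mmol/L, perhaps slightly more with sibling clustering and correlated covariates.

So we should expect an adjusted difference close to zero, usually within roughly 0.06 to 0.07 mmol/L either way, with a confidence interval that includes zero.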